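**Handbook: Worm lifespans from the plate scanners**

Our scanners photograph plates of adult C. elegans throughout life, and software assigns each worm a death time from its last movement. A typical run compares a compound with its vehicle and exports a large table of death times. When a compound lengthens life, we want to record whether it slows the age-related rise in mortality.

Each table comes from worms sharing one synchronization, food batch and temperature history. Adding worms narrows the intervals without revealing variation between runs.

1. **Repeat with independently prepared worms and plates.** The benefit may recur while its division between Gompertz slope and baseline changes sharply, however significant it first looked.
2. **Present Cox hazard ratios and survival curves first,** because neither requires that division.
3. **Fit h(t) = a·exp(bt) per arm and run, starting at dosing.** Report a and ln(2)/b together with intervals, because the parameters compensate. Extra early deaths on treated plates imitate slower aging.
4. **Overlay the fits on Kaplan–Meier curves, then try delayed entry and censoring the last survivors.** This exposes dependence on extreme death times.
5. **Compare runs using z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²),** where Δb is treated minus vehicle slope, and do likewise for log(a). Label compounds only when direction and size recur, since imprecision alone can make z small.

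The evidence for this instability is thin and comes from mice, so gauge it in your own repeats.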